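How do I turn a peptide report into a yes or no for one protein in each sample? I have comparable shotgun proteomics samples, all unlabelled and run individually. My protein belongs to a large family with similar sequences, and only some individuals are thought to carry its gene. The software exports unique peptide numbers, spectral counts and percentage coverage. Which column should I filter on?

Use coverage and abundance together, and recalculate the coverage, because the export usually includes shared peptides. Non-carriers can show several unique peptides even at a 1% false discovery rate. A two-peptide filter may thus accept them, while insisting on none may reject nobody.

1. Map peptides matching only your protein onto its mature sequence.
2. Count the residues they cover across all samples combined. Express each sample's covered residues as a percentage of that total.
3. Pick non-overlapping exclusive peptides along this region and average their counts in each sample.
4. Plot the two values and draw cutoffs in the gap between groups.

Strong signal along nearly the whole region indicates presence. Scattered traces indicate probable absence, though very low expression looks the same. Leave mixed patterns undecided, and just report abundance if there is no gap.

Background differs between labs, so include a known negative if possible. Check that an abundant, universally expressed relative stays steady, too. This approach has had little validation, so confirm some calls by sequencing.

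Avoid the coverage test in mixed tandem mass tag batches, where negatives can look almost complete. Those require intensity comparisons with known negatives in the batch, plus independent confirmation.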